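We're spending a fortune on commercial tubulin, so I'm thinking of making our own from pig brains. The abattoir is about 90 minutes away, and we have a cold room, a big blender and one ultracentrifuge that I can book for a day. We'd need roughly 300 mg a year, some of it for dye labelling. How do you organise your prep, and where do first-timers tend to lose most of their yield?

I'd use the Castoldi and Popov high-molarity PIPES prep, which gives essentially MAP-free tubulin in two cycles without a column. Ten to fifteen brains should cover your year, but check rotor capacity first and allow a very long day.

1. Transport freshly removed brains in ice-cold PBS, then strip the meninges and clots.
2. Blend in about 1 ml/g of cold 50 mM MES, 1 mM CaCl2, pH 6.6, and clarify cold, ideally in a separate high-speed centrifuge.
3. Add equal volumes of warm glycerol and 1 M PIPES buffer containing magnesium and EGTA, plus 1.5 mM ATP and 0.5 mM GTP final. Incubate for an hour at 37°C.
4. Pellet warm at about 150,000 g for 30 minutes, depolymerise on ice and clarify cold.
5. Repeat the cycle, finish in cold BRB80 and snap-freeze for storage at -80°C.

First-timers lose most through stale brains, slow warming and poorly dispersed pellets. Aim to blend within three hours of slaughter, warm by swirling in a water bath, and Dounce the pellets cold. With one ultracentrifuge, borrow a second rotor so that one stays warm and one cold.

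Freeze large aliquots at 10 to 20 mg/ml for labelling another day, and expect to recover only a third or less. If time runs out, snap-freeze the microtubule pellets and finish later.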